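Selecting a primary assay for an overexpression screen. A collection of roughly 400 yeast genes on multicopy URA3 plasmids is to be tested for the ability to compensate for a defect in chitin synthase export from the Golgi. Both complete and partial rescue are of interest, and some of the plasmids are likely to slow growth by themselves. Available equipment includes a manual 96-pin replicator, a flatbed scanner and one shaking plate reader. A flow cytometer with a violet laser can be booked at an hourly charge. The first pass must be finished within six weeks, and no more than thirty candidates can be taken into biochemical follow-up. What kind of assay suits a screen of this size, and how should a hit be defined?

Use pinned growth on calcofluor agar, where rescue restores sensitivity and therefore reduces growth. Pin diluted cultures in triplicate onto synthetic uracil dropout medium, buffered with 70 mM potassium phosphate at pH 7.0 to keep the dye dissolved. Use no dye and two doses piloted around 50 µg/mL, ideally with a weak suppressor. Keep doses low, since high ones can inhibit strains with no extra chitin. Include empty vector and complemented controls on every plate, and scan at two and three days.

Divide each strain's growth on dye by its growth without, to correct for slowing by the plasmid. Call a hit when that ratio falls three robust standard deviations below empty vector in at least two replicates. Retest very poor growers separately.

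Retransform the best 50, then advance up to thirty that show restored chitin staining and no added sensitivity in chs3Δ. Cytometry is worth paying for here to rank partial rescue.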